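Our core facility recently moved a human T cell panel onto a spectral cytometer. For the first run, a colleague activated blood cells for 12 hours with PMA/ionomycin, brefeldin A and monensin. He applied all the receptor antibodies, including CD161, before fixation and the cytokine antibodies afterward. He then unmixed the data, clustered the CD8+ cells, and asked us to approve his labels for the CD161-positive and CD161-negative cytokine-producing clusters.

The negative labels cannot be approved yet. Activation this strong appears to drive CD161 inside cells, and neither unmixing nor clustering can restore signal from protein the antibody never reached. His positive clusters are therefore likely too small.

He should rerun with anti-CD161 in the cytokine mix, staining for 30 minutes at 4°C after permeabilization and Fc blocking. Clone DX12 has worked following Foxp3/transcription factor buffers. The new labels will reflect surface and internal CD161 together. How much signal returns is poorly established, so he needs identically processed unstimulated cells as a reference.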